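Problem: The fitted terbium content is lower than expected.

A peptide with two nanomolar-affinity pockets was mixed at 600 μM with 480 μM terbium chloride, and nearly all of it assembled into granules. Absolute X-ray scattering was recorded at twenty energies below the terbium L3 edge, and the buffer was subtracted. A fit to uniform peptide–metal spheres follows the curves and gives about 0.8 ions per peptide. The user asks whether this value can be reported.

Diagnosis: The uniform model is appropriate for this sample. It becomes misleading when granules form in excess lanthanide salt, because they can accumulate unbound metal that survives background subtraction and gets credited to the peptide. Such samples need a separate salt component. Here, 480 μM terbium meets 1,200 μM of tight pockets, so essentially no free terbium remains to accumulate. The ratio is low because the metal supply is limited.

Action: Keep the existing fit and finish the routine checks. Confirm that the nonresonant, cross and resonant terms obey I_R ≥ I_C²/I_S, and that one set of parameters describes all three. The metal density is simply xn, where n is the number density of the complex and x is its metal-to-peptide ratio.

Next, check the mass balance. Multiplying 0.8 by 600 μM gives 480 μM, consistent with complete uptake. Report about 0.8 ions per peptide with its uncertainty, and describe it as the loading at this mixing ratio, since the pockets are not saturated.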